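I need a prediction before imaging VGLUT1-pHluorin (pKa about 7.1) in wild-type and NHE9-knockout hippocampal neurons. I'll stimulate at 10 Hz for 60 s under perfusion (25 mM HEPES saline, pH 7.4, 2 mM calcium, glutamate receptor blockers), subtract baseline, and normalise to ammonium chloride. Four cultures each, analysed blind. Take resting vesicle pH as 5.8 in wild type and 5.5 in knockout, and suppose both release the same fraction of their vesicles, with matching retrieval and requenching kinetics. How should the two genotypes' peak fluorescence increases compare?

pHluorin fluoresces when deprotonated, so its bright fraction is roughly 1/(1 + 10^(7.1 − pH)). That gives about 4.8% at pH 5.8, 2.5% at pH 5.5 and 67% at pH 7.4. On fusion, each probe therefore gains about 62% of its maximum brightness in wild type and 64% in knockout.

Could the darker starting point inflate the knockout response? It adds only about 4% to the raw increase per molecule, because the probe is already almost fully quenched in both. Ammonium chloride also takes vesicles from the same resting pH to about 7.4, so dividing by the baseline-subtracted ammonium response cancels that factor, along with differences in expression. What remains is essentially the fraction of vesicular probe that has been exposed and not yet requenched, which is equal when release, retrieval and requenching match.

The normalised peak increases should be essentially the same in the two genotypes.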